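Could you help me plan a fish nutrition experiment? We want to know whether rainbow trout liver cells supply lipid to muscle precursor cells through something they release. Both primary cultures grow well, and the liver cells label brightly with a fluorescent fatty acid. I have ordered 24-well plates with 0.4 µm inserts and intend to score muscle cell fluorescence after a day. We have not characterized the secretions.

Secreted lipid travels in packages of very different sizes, and the largest vesicles and droplets may not cross 0.4 µm pores. Inserts alone could therefore miss a real supply. The essential addition is unfiltered conditioned medium.

1. Keep labeled, washed liver cells in dye-free medium for a day.
2. Centrifuge that medium for five minutes at 300 × g, saving any surface fat with the supernatant. Inspect it for stray cells and use it fresh.
3. Give muscle cells 500 µL per well, either unfiltered or passed through a 0.4 µm filter.
4. Run your inserts at the same donor-to-recipient ratio, and include wells receiving the final donor wash.
5. Image at 6 and 24 hours, continuing if signal is still rising.

After subtracting background, calculate 1 − (filtered signal / unfiltered signal) to estimate the share lost to filtration. Filter albumin-bound probe separately to see whether it merely sticks to the membrane.

Controlled uptake by either route answers your question. Uptake from unfiltered medium alone also points toward bulky carriers, but that remains an inference until you examine the particles.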